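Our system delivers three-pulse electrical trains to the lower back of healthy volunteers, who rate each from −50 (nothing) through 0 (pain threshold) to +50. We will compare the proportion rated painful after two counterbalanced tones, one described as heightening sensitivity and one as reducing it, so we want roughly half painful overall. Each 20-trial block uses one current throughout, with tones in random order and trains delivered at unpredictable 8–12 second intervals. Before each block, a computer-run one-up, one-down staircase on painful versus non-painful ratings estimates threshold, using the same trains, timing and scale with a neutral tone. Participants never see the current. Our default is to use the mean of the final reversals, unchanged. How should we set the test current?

The plan depends on whether a current that is painful half the time during calibration remains roughly so during testing. A one-up, one-down staircase targets that 50% point, and it uses the same painful versus non-painful judgement as the outcome, so the target is appropriate.

The first concern is whether the stimulus changes between the two stages. Three pulses can summate, and shorter or more predictable intervals can alter what is felt, but the trains, timing and scale are all matched. Participants might also anchor their ratings to a rising number or an experimenter's behaviour, but the current is hidden and the computer runs the procedure.

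Next, sensitivity could drift through habituation, sensitisation or changing electrode contact. Recalibration before every block prevents that drift from accumulating as an error over the session, and 20 trials at about ten seconds each span only three to four minutes, plus any rating time. Some drift within a block remains possible, especially as the current stops varying. However, the staircase has already exposed the site to repeated near-threshold trains, and random tone order spreads any remaining drift over both conditions. Its size and direction are unmeasured, so a fixed correction could as easily add error as remove it.

The tones then act on the judgement itself. The heightening tone may raise ratings more than the reducing tone lowers them, moving the overall proportion away from half. Yet the design tolerates a fair departure. On a logistic response curve, sensitivity to a small shift at 30% or 70% painful is still about 84% of its maximum. A neutral calibration is also the natural centre for two opposing suggestions, and counterbalancing deals with differences between the sounds themselves.

Finally, the mean of a few reversals is noisy, so individual blocks will sometimes be lopsided. That costs some precision, but it does not favour either tone, since both share the same current, and each block receives a fresh estimate.

None of these concerns supports an offset or an additional calibration stage. I recommend keeping the default: set each block's current to the mean of the final reversals from the preceding staircase, unchanged.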